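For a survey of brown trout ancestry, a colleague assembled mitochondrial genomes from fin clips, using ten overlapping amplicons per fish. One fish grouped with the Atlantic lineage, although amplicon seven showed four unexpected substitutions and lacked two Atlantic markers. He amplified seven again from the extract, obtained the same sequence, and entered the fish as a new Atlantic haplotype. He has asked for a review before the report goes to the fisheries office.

Repeating the surprising amplicon is almost everyone's first move, and it does support amplicon seven belonging to this extract. However, the Atlantic assignment comes from nine amplicons that nobody retested. With a nonrecombining molecule, conflict confined to one PCR product suggests mixed-up samples. Although the minority product is more often at fault, here the nine could be from another fish. I would hold the entry until he has done the following.

First, he should tabulate every difference from the reference, marking what is extra or missing for the best-fitting lineage. He should then seek another lineage, including among the lab's fish, that accounts for those sites, and compare the switch points with the amplicon boundaries.

Next, he should sum the conflicts against each lineage, omitting private variants. The weights are 3 for coding indels or transversions, 2 for ordinary coding transitions, 1 for coding hotspots or ordinary control-region changes, 0.5 for control-region hotspots, and 0 for unstable control-region repeat lengths. The smaller sum merits attention at 3 and strongly suggests a mosaic at 6. The scale comes from human work and needs checking against reliable trout sequences. It can miss exchanges of short fragments, or between similar or little-studied lineages.

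The decisive step is fresh amplification of both sides from the original extract. He needs all of seven, overlaps included, plus diagnostic positions in at least one Atlantic-looking amplicon, preferably all nine. Rereading stored products would merely repeat any mistake.

Each new sequence gets its own assignment. Should seven stand while the others change, the whole genome needs resequencing. Should seven turn Atlantic while the others are confirmed, he should replace it in full. A new haplotype is justified when both sides reproduce and fit a single lineage. Two persisting lineages call for tests for contamination or nuclear copies.

Finally, he should check the finished assembly's markers and raw overlaps, then examine possible donors, especially near-identical fish, for the reverse exchange.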